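A band appears on a blot probed for doubly phosphorylated myosin light chain, although the mutant in that lane carries only one phosphate. The antibody probably depends mainly on that phosphate, which rarely occurs alone in native samples, so ordinary validation makes it look specific.

Similarly, Atoh1-CreERT2 labels touch-sensing Merkel cells in mouse skin, but in the palate it can mostly label other cells, whose pressure responses are then miscredited. The mechanisms differ, yet both tools earned their names where the alternatives were scarce.

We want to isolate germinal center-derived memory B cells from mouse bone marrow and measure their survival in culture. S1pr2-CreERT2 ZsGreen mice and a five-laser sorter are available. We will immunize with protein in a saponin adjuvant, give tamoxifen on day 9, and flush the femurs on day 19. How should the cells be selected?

Simply taking green memory cells would carry a marker's reputation into untested territory. Like the mutant protein and the palate cells, activated B cells can give the expected signal without being the intended target. Some become memory directly, and their survival would be ascribed to germinal center products.

After protein in alum, these can account for around half of S1pr2-labeled memory, with early or late tamoxifen. Evidence across laboratories is mixed, and in marrow this remains a suspicion to test. Selecting switched cells loses much of the target, and antigen bait may concentrate the contaminants.

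Because origin is a matter of history, record divisions by breeding in Vav-tTA and Col1a1-tetO-H2B-mCherry. Inject 2 mg doxycycline on day 6, then provide 1 g/L in sweetened water for six days. Split green B220⁺ CD38⁺ GL7⁻ cells by mCherry, with the same mouse's splenic follicular cells defining high and germinal center cells defining low. Culture the low fraction as predominantly germinal center-derived, after checking that it has more mutations and higher CD80 and PD-L2.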